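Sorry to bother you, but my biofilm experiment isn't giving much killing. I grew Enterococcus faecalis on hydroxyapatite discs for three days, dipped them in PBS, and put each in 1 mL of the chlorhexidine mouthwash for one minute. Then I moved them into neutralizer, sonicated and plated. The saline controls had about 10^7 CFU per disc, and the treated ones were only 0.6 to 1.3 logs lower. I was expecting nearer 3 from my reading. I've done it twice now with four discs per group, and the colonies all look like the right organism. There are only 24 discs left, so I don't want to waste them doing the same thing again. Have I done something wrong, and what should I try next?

It doesn't sound as though you've done anything wrong. A reduction of 0.6 to 1.3 logs is believable for one minute of chlorhexidine against a three-day E. faecalis biofilm. The matrix slows penetration and slow-growing cells are more tolerant, so a brief exposure mostly kills the outer layers. Your controls are healthy, and that spread is ordinary for biofilms. Check whether the papers reporting 3 logs used suspended cells, younger biofilms, longer exposures or 2% chlorhexidine, since mouthwash usually contains only 0.12 to 0.2%.

I'd vary contact time next, using 12 discs in four groups of three. Give three groups mouthwash for 1, 10 or 30 minutes, and the fourth saline for 30 minutes. Keep everything else the same, so the one-minute group links to your existing results. If killing increases with time, repeat with the other 12 discs and a fresh culture. Stagger the starts so each disc reaches the neutralizer on time, and plate the undiluted suspension as well as your usual dilutions, so you can still count survivors if the killing is much better.

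Before that, do two checks that need no discs. Test the mouthwash for one minute against a washed suspension of your strain, where you should see clearly more killing. If you don't, try a fresh bottle alongside plain chlorhexidine at the same strength. Also, if you haven't already, confirm that a small inoculum survives as well in neutralized mouthwash as in saline. Poor neutralization wouldn't explain your low kill, but it could exaggerate the next results.

If even 30 minutes makes little difference, use the last 12 discs to compare saline, mouthwash, plain chlorhexidine at the matching strength and 2% chlorhexidine for ten minutes, rechecking neutralization at 2%. That separates a formulation effect from a need for more active.

Keep both completed runs. If your question is what a normal one-minute rinse does to this biofilm, about 1 log is a useful answer.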